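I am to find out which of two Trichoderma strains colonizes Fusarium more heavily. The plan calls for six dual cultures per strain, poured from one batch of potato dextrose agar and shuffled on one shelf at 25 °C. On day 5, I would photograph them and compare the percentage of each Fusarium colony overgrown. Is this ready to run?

Uneven growing conditions would be the obvious worry, but one batch of medium and shuffled plates take care of that. What bothers me is that I want an amount and would be recording an area. A view from above stands for quantity only when everything is exposed and equally thick.

Here the camera sees just the top of the colony. Trichoderma can enter Fusarium underneath, along the agar, or pack more mycelium into the same patch. I would understate colonization, and might call unequal strains equal.

So it isn't ready. After photographing, I'll harvest everything inside each Fusarium outline, including the overgrowth and the layer against the agar. I'll weigh, freeze and homogenize each harvest, then extract a weighed portion. Absolute qPCR against tenfold standards will count a Trichoderma-specific target with equal copy number in both strains. Then I'll scale up to copies per colony and compare the log10 totals, with plates as replicates.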